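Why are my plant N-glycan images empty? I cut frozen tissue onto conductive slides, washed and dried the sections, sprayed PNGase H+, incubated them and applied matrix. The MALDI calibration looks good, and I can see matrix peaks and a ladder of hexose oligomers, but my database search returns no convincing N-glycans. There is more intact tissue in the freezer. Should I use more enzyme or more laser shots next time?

These images form when an enzyme frees glycans from proteins held in the section, so the proteins must be both present and accessible. In unfixed plant cryosections, they may wash away, or their glycans may be inaccessible after dehydration. More enzyme or laser shots are unlikely to solve either problem. Start again by fixing and paraffin-embedding your spare tissue.

1. Immerse it in 10% formalin for 24 hours, then rinse under cold running water for 30 minutes.
2. Give it an hour each in 70% and 80% ethanol.
3. Use two baths each, lasting 60 and then 90 minutes, of 95% ethanol, absolute ethanol, xylene and 60°C paraffin. Embed it.
4. Cut 7 µm sections, keeping comparison groups together on one indium tin oxide slide.
5. Bake for an hour at 60°C, dewax in two three-minute xylene baths, and rehydrate through graded ethanol to water.
6. Steam for 30 minutes in citraconic buffer near pH 3.
7. Go straight to a desiccator. The water exchange in PNGase F protocols would remove acidity that PNGase H+ needs, since its optimum is near pH 2.6.
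8. Spray the enzyme at about 100 U/mL, using 15 passes at 25 µL/min. Keep it humid at 37°C for two hours.
9. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Acquire in positive mode, at 50 µm for tissue zones or 15 µm for cell types.
10. Match sodium adducts within 3 ppm at high resolution, rejecting sialylated matches, off-tissue signals and your hexose ladder.

Support for this is thin, the cause is untested and other labs have had mixed outcomes, so run a pilot section. You want xylosylated and core-fucosylated glycans on the tissue and no signal in cracks. If it is still blank, examine fixation, retrieval and acidity first.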